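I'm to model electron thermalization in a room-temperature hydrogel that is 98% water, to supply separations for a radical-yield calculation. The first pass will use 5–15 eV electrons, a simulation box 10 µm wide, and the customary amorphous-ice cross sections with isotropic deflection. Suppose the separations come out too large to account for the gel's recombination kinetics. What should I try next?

Most people would blame the omitted polymer, but at 2% of the material it is an unlikely source of a large discrepancy. The bigger assumption is that coefficients extracted from a frozen sample describe a fluid one. An inferred coefficient depends on the specimen and on the model used to interpret it, so it may fail elsewhere even when coded perfectly.

For me, that coefficient is the ice elastic cross section. In liquid water it can leave electrons holding their direction too long, particularly below 20 eV. Whether that comes from the phase or from the one-dimensional backscattering analysis is unresolved. If it happens in the gel, I could end up inventing polymer traps to cancel a scattering error. This is only a suspicion, since the gel is a different medium and labs disagree even about water.

Multiplying the ice values until one distance fits would leave other energies wrong. I'll replace them with liquid-derived elastic mean free paths and their matching angular distributions, confirming that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section. Then I'll run pure water against photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation, about 7–8 nm at 8–14 eV. If distances remain long around 5–15 eV, I'll leave the elastic data alone and examine transient anion capture, reporting results with and without it before returning to the gel.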